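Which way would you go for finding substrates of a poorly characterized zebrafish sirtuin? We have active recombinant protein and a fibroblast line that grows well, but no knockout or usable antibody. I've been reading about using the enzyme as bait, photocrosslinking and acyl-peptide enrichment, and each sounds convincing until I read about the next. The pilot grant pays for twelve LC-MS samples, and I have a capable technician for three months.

I'd use acyl-peptide enrichment on lysate treated with your recombinant enzyme. It needs no knockout or sirtuin antibody and identifies the sites being deacylated.

1. Spend three weeks establishing acyl preference, testing acetyl, succinyl, glutaryl and myristoyl peptides by HPLC or a fluorescence assay. The closest human ortholog is a useful guide, and the result determines which enrichment beads to buy.
2. Meanwhile, compare cells given 10 mM nicotinamide or vehicle for 24 hours, since their own sirtuins may strip your target sites before harvest. The benefit in your line is uncertain, so adopt pretreatment if acylation rises by western and the cells stay healthy.
3. Prepare four independent native lysates and desalt them to remove NAD+ and nicotinamide. Split each into enzyme plus 1 mM NAD+, NAD+ alone, and enzyme alone, giving twelve samples of about 2 mg.
4. Start with 1 to 2 µM enzyme for two hours at 28°C. Optimize by pan-acyl western before committing samples, then digest, enrich and run label-free by week eight.
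5. Rank sites that fall against both controls, and use the last month to test five to ten as synthetic peptides. Favor proteins in the enzyme's likely compartment, since lysis allows unnatural encounters.

These will be in vitro substrates until confirmed in cells, for example by expressing tagged wild-type and inactive enzyme.

If the enzyme prefers long acyl chains, switch to alkyne fatty acid labeling and click enrichment. Photocrosslinking is worthwhile mainly if a collaborator already has it running, while ordinary bait pull-downs are better for stable partners than for substrates, though the same pretreatment may improve substrate capture.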